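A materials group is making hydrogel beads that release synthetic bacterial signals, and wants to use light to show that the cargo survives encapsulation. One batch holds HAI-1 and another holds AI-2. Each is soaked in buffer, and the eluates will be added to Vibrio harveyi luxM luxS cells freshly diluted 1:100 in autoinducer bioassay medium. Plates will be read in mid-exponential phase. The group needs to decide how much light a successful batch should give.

Most people would first expect each eluate to restore a fair share of the light. That assumes each receptor contributes light independently, but the receptors actually contribute phosphate to one relay.

As a simple model, let receptor i have kinase activity kᵢ when empty, occupancy θᵢ, and fractional inhibition fᵢ when bound. The total input is

K = Σ kᵢ(1 − fᵢθᵢ).

A missing signal leaves its term at full strength. Even a saturating signal leaves part of its term, because fᵢ is below one. Light rises steeply only when K falls enough for LuxR to accumulate. The same drop in K can thus do almost nothing alone, yet matter greatly alongside another signal. This is also why kinase inhibition or exoprotease output cannot supply the light ratio.

The procedure follows from that sum.

1. Account for every term at read time. These cells still make CAI-1, but mainly near stationary phase. Early HAI-1 wells have two largely empty receptors, whereas bright overnight wells may contain two signals. If unsure, test culture fluids with signal-specific reporters.

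2. Predict from a matching blend. A luxS cqsA mutant makes only HAI-1 and is dark. Expect even intact HAI-1 to give roughly 0.1% of the light from equimolar AI-2, so darkness cannot disqualify the beads.

3. Test where light is sensitive to K. Cross D-HAI-1 and AI-2 standards at zero and 0.1–25 µM. AI-2 should plateau above about 5 µM, while 0.1 µM HAI-1 may double the light at 0.1–0.25 µM AI-2. Test HAI-1 eluates in that low background, diluting them serially because the boost saturates.

4. Calculate R = (light − blank)/optical density. Adding the separate gains to the baseline gives R(HAI-1) + R(AI-2) − R(vehicle). Anything higher is more than additive.

5. Verify the expectation before setting a pass mark, since labs report mixed results and CAI-1's role is inferred. Read early and late, and compare a triple synthase mutant with and without CAI-1.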